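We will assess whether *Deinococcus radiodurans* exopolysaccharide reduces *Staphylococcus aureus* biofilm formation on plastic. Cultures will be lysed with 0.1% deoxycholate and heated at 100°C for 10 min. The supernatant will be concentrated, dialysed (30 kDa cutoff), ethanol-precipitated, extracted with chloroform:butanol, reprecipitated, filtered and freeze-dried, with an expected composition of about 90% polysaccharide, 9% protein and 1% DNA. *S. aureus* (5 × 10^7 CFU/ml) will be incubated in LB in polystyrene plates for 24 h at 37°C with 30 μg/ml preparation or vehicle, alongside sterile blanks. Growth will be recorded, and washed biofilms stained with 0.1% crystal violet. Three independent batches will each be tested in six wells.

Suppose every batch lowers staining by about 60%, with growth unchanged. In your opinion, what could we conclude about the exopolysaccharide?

If crediting the polysaccharide turned out to be wrong, where would the mistake have entered? Blanks, vehicle and growth readings cannot see something active that travels with it through every batch, so I would look back at the extraction.

Deoxycholate is my first suspect, since a detergent could alter attachment without slowing growth. But its monomers and small micelles should pass a 30 kDa membrane, and it is soluble in ethanol, so dialysis, two precipitations and solvent extraction all work against it. Even at 1% of the dry mass, it would reach only 0.3 μg/ml, over three thousand times below the lysis concentration. I doubt that could remove 60% of a biofilm.

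What about the protein and DNA? The wells would receive about 2.7 and 0.3 μg/ml respectively. That little DNA is an implausible inhibitor, particularly as extracellular DNA generally supports staphylococcal biofilms. The protein deserves more thought, because a protease or nuclease could work at such levels. However, it would have to survive boiling and chloroform:butanol, and remain potent as just one part of that residual protein. Denatured protein might coat the plastic, but it would be competing with milligrams per millilitre of peptides in LB. Both routes are possible, but less likely than an effect of the 27 μg/ml of polysaccharide, a type of polymer well suited to altering adhesion.

I would therefore conclude that the preparation reproducibly reduces attached S. aureus biofilm by about 60% under these conditions without inhibiting growth, and that the polysaccharide is the likely active component. Retained activity after proteinase K and DNase treatment, with the enzymes inactivated and enzyme-only controls included, would strengthen that attribution, and I would expect it to hold. The result would not establish the mechanism or show that existing biofilms can be dispersed.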